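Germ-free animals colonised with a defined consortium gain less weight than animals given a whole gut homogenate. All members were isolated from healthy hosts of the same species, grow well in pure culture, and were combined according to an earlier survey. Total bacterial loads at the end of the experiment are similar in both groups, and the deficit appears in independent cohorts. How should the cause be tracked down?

Start by comparing which organisms actually establish in the two groups. My best bet is that the consortium lacks a function, because a member either failed to colonise or was never included. Similar total loads can hide both.

Run DNA-based 16S on both inocula and on early and late gut samples, backed by strain-specific qPCR or selective plating. The likely causes, in order, are these:

- Something is missing. Look for taxa found only in homogenate recipients, especially anaerobes and slow growers, then isolate them and add them back.
- A member drops out or arrives late. Growth in broth says little about colonisation, so try fresh cultures, repeat dosing or introducing it first.
- The proportions are wrong. Check what the survey measured, because RNA reads reflect ribosome content and can exaggerate the dominant taxon or favour a different one. DNA is the better default for a recipe, though it is skewed by 16S copy number, and faeces may not represent the gut. Compare with an equal-CFU mix. The RNA skew may not matter in every host, so if the survey used RNA, check by also testing DNA-based proportions.
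- The species are right but the strains are not. An isolate can lack a useful pathway or be mildly harmful, even from a healthy donor. Suspect this if the profiles match, and try omissions or replacement isolates.
- The homogenate supplies nutrients or other nonliving factors. Test the consortium plus heat-killed homogenate.

For the next experiment, I would run germ-free, homogenate, current mix, equal-CFU mix, and the current mix plus either live or heat-killed homogenate. Replicate by cage or container, match starting doses, and record food intake.

Rescue by equal CFU implicates the ratios, rescue by live homogenate alone suggests missing organisms, and rescue by killed material suggests a nutrient or microbial product. If consortium animals do worse than germ-free ones, try reducing the dominant member, since useful strains can do harm in excess, and run leave-one-out mixes to find any harmful member.

If no candidate emerges, fractionate the homogenate by serial dilution, selective antibiotics or spore selection, and isolate from the simplest fraction that restores growth. Freeze one large batch in glycerol now so that every trial has the same benchmark.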